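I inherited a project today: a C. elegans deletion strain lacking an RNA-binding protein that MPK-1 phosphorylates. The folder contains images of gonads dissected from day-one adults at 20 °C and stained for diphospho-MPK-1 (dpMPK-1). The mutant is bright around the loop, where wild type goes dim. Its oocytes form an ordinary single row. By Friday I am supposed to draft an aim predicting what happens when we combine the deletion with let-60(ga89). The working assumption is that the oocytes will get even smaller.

The extra signal sits in the loop, and the oocytes are normal. Ras-driven small oocytes are attributed to precocious activation in early pachytene, which speeds meiotic progression. Loop activation alone is insufficient. Loss of rskn-1 gives this same picture, yet suppresses activated Ras and enhances weak mpk-1. Since my protein is a substrate, I must take suppression seriously. It could both carry the signal and feed back on it, although that explanation is unproven even for RSKN-1.

First I will prelabel mutant and wild-type gonads with different marker antibodies, pool them for dpMPK-1 staining, and image one slide with exposure set on wild type. Early pachytene, midpachytene, the loop and proximal oocytes each get their own score, which I will compare with oocyte size. Size cannot stand alone either, since ooc-5 mutants make small oocytes with normal dpMPK-1.

The crosses matter most, and I need two: activated let-60 and weak mpk-1. If the deletion relieves the small oocytes of the first and worsens the large oocytes of the second, the gene promotes this output. The reverse pattern would indicate an inhibitor. I will raise every single and double mutant, plus wild type, at 20 and 25 °C, because even nulls can depend on temperature.

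Then I will check phosphorylation of the substrate HTP-1 and look for pachytene nuclei persisting past the loop, which would fit reduced signaling.

I considered lip-1(zh15) as a high-signaling control, but labs disagree on whether its dpMPK-1 is low, normal or high. Our stock would need its own regional staining, oocyte measurements and weak mpk-1 cross.

Friday's draft will say that enhancement is unsupported and suppression is a real possibility. I will give no effect size, since the rskn-1 precedent rests on one deletion and mostly qualitative imaging.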